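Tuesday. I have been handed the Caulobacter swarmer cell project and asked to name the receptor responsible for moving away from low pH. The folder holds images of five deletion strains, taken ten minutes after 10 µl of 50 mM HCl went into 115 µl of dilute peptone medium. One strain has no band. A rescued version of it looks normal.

What catches my eye is that much acid in barely buffered medium. I get 50 × 10 / 125 = 4 mM after mixing, so these cells may have spent minutes at low pH wherever they swam. I'll titrate fresh and used medium to see.

Could the bandless strain still steer? Yes, if its trouble is only with prolonged acidity. The rescue doesn't help me, because it would fix that too. Counting reversals in uniform acid wouldn't show direction either.

I need a source too small to alter the bath. I'll try a microneedle with 50 mM HCl, about 0.4 picoliters per minute into 270 µl, and film five seconds of baseline plus the next 30. I'll compare normalized swimmer counts from at least three movies per strain, with a motile nonchemotactic mutant to reveal any pushing by flow.

I also can't dismiss the four normal strains, since their receptors might overlap. I'll start combining deletions now. The old images may reflect something real, but for today I can only say this gene is needed for banding after bulk acid addition.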